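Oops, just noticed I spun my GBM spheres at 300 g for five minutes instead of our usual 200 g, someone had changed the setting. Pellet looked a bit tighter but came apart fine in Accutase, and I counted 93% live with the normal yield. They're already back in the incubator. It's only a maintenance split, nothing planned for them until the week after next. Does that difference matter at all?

No, it doesn't matter. Five minutes at 300 g is a routine spin for GBM spheres, and many labs use it as standard. A slightly tighter pellet is expected, and easy dissociation, 93% viability and a normal yield show that they tolerated it well.

Feed and split on your usual schedule, and use them the week after next as planned. Just check the setting before your next spin, including whether the display is in g or rpm.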